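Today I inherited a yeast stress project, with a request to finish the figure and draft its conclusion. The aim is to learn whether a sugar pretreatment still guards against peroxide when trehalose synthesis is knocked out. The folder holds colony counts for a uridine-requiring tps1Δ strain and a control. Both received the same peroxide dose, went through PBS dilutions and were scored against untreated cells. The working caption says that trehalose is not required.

Before I keep that caption, I need to know where the cells died. This mutant can lose viability just sitting in PBS, probably from the osmotic drop. My instinct is that the untreated sample takes care of it, but the algebra disagrees. What I calculate is real survival times stressed-cell dilution recovery over unstressed-cell dilution recovery. Sugar or oxidant could move those recoveries enough to make harm look like protection, and tidy replicates wouldn't warn me.

So I'll split every strain and treatment among PBS, fresh medium and 1 M sorbitol, wait 20 minutes or as long as plating ever takes, and compare colonies against medium. If sorbitol holds up, I'll rerun with it in every dilution, wash and quench, controls included.

I also want matched prototrophs, because trehalose comes from UDP-glucose, and a lower mutant dose, kept identical with and without sugar. Changing three things means I couldn't credit a different answer to the diluent alone. Finally, I'll assay trehalose on both sides of the challenge. The caption can wait.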